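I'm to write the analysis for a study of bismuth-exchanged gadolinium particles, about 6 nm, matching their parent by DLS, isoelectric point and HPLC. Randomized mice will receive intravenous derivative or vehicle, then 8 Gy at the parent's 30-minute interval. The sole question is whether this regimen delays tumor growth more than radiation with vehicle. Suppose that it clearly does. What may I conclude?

I notice a schedule carried over to a reprocessed material close to the renal filtration limit. Such material can circulate much longer despite matching routine tests, probably because of a small size increase that DLS misses. That may well happen here. If I were ranking derivative against parent, unequal exposure could masquerade as a benefit of bismuth. If I were choosing the best interval, I'd need Taylor dispersion sizing and new blood and tumor curves.

But those errors require a claim that leans on the two particles behaving alike, and mine makes none. However slowly the derivative clears, that behavior is part of the regimen being tested, and the vehicle group is unaffected by it.

I'll compare the growth curves as usual and, given that result, report that this derivative, injected 30 minutes before 8 Gy, delays growth more than radiation with vehicle in this model.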